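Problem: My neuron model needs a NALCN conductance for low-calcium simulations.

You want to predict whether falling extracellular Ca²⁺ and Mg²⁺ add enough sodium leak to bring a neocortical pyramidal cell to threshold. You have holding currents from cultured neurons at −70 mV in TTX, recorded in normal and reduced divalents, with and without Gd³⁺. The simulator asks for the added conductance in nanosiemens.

Cause for concern: Holding currents alone cannot supply this parameter. Reducing divalents may also turn on a voltage-dependent outward current that Gd³⁺ blocks. It offsets NALCN near rest, so your conductance could be as little as a third of the true value, and the model could wrongly dismiss NALCN.

Remedy: Record 50 ms steps from −100 to −50 mV in all four solutions, with TTX present and leak subtraction off. From the final 5 ms, obtain D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].

Evidence for the outward current is limited, so look for its signature, a reversal far below 0 mV. If D(V) is instead linear and heads to zero near 0 mV, your holding currents suffice.

Otherwise, enter g = D(−100)/(−100 mV), with D in picoamperes. This corresponds to 0.7 × D(−100) at rest. D(V)/V must level off at the most negative steps. If it does not, go more negative and consider g unresolved.

Limits: Simulate smaller values, since Gd³⁺ is nonselective, and values around threefold larger. The formula presumes ohmic behavior, yet hyperpolarization can reduce NALCN conductance in cell lines, so g is no ceiling.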